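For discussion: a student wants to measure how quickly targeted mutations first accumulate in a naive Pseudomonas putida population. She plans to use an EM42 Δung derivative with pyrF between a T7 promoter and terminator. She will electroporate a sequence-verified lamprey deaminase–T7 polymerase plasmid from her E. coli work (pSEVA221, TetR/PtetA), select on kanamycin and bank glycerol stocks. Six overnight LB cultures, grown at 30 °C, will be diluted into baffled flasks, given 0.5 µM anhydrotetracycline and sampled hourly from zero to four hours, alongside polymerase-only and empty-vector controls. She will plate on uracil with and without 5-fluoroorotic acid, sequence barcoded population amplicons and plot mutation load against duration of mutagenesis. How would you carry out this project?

The plot assumes that mutagenesis begins when anhydrotetracycline is added, so I want to compare growth before and after that moment. A transformant needs roughly twenty-five generations to form a colony, and the stock and overnight cultures add perhaps fifteen. That is about forty generations over several days with the editor present, against roughly four to six during induction.

This matters if repression is imperfect. TetR/PtetA may be tight in E. coli, but I cannot assume the same in P. putida, where repressor expression and promoter strength may differ. Results in this species are mixed, with some Tet cassettes leaking heavily and others regulating well. The deaminase is highly active, and deleting ung removes the main repair route for its lesions. If leak gave just 5 percent of the induced rate per generation, forty generations would equal two induced generations, rivalling the early signal. Greater leak could leave the population heavily mutated before sampling starts.

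Would her controls rescue this? The polymerase-only and empty-vector strains would expose an elevated starting load, and she could subtract it, but that would not restore a naive population. Six cultures from one stock could also share early mutations. Verifying the plasmid sequence says nothing about the chromosomal target.

Other risks seem smaller. Anhydrotetracycline should last four hours. Resistance to 5-fluoroorotic acid may lag while existing PyrF is diluted, and sequencing errors may hide rare edits, but the two readouts have different weaknesses and the controls establish their backgrounds.

I think mutation before induction is a serious risk, though I cannot predict its size. I would first compare uninduced editor cultures with the polymerase-only control, using resistance frequency and pyrF sequence after the full preculture routine. If they match, she can proceed. If the editor cultures are already elevated, I would move the fusion to an expression system verified to be tight in P. putida and start from fresh transformants with minimal outgrowth before calling any slope an initial rate.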